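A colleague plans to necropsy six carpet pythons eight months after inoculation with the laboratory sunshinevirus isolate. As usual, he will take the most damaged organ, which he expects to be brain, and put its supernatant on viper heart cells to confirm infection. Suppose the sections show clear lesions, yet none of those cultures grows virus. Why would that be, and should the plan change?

That is the result he should expect. From about four to twelve months into this infection, the brain has the most consistent lesions but yields no virus in routine culture. His plan would make infected snakes look negative.

Nobody has established why. The damage might be partly immune-mediated, leaving little virus in the lesions, or virus might persist there and be missed by the culture method. The choice of specimens is the same under either explanation, and I recommend these changes.

1. Begin weekly oral-cloacal swabbing well before necropsy, placing each swab in 3 mL of sterile phosphate-buffered saline. His schedule fits the first eight months or so, when swabs are known to yield virus.
2. Measure each swab by quantitative PCR (qPCR) and choose those with high loads.
3. Pass the chosen fluid through a 0.45 µm filter to limit contamination, then culture it. This route can succeed even when the animal's tissues later fail, though it has not been tested against unselected swabs, unfiltered fluid or tissues taken that day.
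4. At necropsy, culture liver and kidney, either pooled or apart. They often yield virus in inoculated pythons, while still missing some.
5. Run positive and uninfected controls, and accept a culture as positive when it shows fused cells and is confirmed by qPCR.
6. Keep brain for histology, qPCR and viral staining.

In the report, a negative culture should not be taken to mean an uninfected snake or a virus-free brain. Growth from kidney alongside failure from brain would tell him which specimen works, without revealing the reason.

The change that matters most is what goes onto the cells. He should replace brain with high-load swabs, liver and kidney.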